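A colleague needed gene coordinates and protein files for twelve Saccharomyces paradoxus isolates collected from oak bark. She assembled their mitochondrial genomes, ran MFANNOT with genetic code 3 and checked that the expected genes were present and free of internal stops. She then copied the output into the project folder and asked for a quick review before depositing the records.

The records should wait until the 5′ ends have been redone. Code 3 is correct for translating S. paradoxus genes, but it also lets MFANNOT initiate them at AUA, which is not a demonstrated start in yeast mitochondria. The AT-rich DNA ahead of a gene offers many such triplets. Neither of her checks could catch the error, because a gene extended in frame is still present and still has no internal stop.

She should rerun with `-g 4`, which uses the same stops, and retain those coordinates. She should then splice the exons together and translate them with code 3. The proteins from the rerun itself must be discarded, as they put leucine in place of threonine at CUN and isoleucine in place of methionine at AUA. The deposited records should specify table 3.

For approval, each core gene should start with AUG and have an N-terminus and length consistent with curated homologs. Intron boundaries, truncations and readthroughs still need their own inspection.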